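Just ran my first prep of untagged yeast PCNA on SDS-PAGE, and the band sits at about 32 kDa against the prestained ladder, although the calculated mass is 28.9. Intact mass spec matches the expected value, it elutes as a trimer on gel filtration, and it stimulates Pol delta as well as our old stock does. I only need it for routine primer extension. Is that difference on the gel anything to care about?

No, your prep is fine, and you can go ahead and use it. The intact mass shows that you made the right protein, gel filtration shows that it assembles into a trimer, and the Pol delta stimulation shows that it does the job you need. All three are stronger evidence than its position on a gel.

A difference of 3 kDa, or about 10%, is ordinary for SDS-PAGE. PCNA is acidic, and acidic proteins often run a little slowly, probably because they bind less SDS. Prestained ladders are also only approximate, since the attached dye changes how the markers migrate and their apparent sizes vary with the gel and running buffer.

Use the calculated 28.9 kDa per monomer, or 86.7 kDa per trimer, when working out concentrations. On that basis, 1 mg/mL is about 34.6 µM monomer or 11.5 µM trimer. Write which one you mean on the tube, because mixing them up gives a threefold error when you follow someone else's protocol.

Snap-freeze it in small aliquots with about 10% glycerol, store it at −80°C, and note in the prep record that it runs at 32 kDa with this ladder so the next person knows what to expect.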